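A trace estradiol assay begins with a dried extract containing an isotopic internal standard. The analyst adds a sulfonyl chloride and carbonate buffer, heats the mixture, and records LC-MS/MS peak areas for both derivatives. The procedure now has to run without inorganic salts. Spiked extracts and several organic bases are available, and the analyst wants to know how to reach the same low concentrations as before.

Write the product area as A = n × y × r, where n is the amount of estradiol, y is the fraction converted, and r is the instrument response. The internal standard shares y, so taking their ratio cancels it and hides poor conversion. At constant noise, however, the quantification limit scales as 1/y.

Bases must therefore be judged by absolute area. Derivatize equal amounts with organic base and carbonate, then desalt identically. If recovery and ion suppression are equal, n and r cancel, leaving relative yield = 100 × A(organic)/A(carbonate).

Expect quinuclidine to approach 100%. DMAP, the familiar catalyst, loses over half the product with pyridine-3-sulfonyl chloride and roughly a third with dansyl chloride, raising the limit accordingly.

Thus, add quinuclidine free base in acetonitrile, enough to neutralize all HCl, including any in the reagent. Begin at 60 °C for 15 minutes, and adjust base and time to a plateau. Support for this ranking is narrow, so calculate your own relative yield. Because y depends on base and reagent together, choose again for each reagent. DMAP does work with the activated aryl fluoride MPDNP-F.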